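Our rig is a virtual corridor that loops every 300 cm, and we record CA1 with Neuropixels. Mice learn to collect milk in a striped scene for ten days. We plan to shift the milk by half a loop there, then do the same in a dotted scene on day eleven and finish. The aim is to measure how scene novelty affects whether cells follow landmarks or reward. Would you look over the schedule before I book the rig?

Book enough extra days for the second scene to accumulate as many laps as the first, then repeat the shift. On day eleven, being unfamiliar and being the second environment coincide, and no analysis can separate them.

This matters because, on tactile belts, a second environment can become mostly goal-referenced and remain so after equal training. That rests on little evidence. In virtual reality the increase may be modest, with spatial coding preserved. Nobody knows why setups differ, so yours needs its own test.

Counterbalance stripes and dots, keep the milk fixed during training, and finish the baseline before showing the other scene. Keep some mice in their first scene and test them on the same dates, since repeated shifts could themselves change the coding.

At each test, collect about 100 laps on either side of the shift. Per mouse, report the retained fields that stayed, moved about 150 cm, or did neither, taking your tolerance from fixed-reward sessions.

An increase that fades with matched laps supports novelty. One that lasts, and exceeds any drift in controls, supports history.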